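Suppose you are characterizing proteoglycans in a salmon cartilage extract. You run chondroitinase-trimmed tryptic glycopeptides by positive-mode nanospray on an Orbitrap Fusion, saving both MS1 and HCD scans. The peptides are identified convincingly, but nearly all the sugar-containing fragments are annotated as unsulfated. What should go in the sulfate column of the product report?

**Cause:** HCD removes sulfate extensively, so bare fragments do not establish an unsulfated parent. Loss in the source is limited for such trimmed glycopeptides, leaving MS1 usable.

**Action:** Keep the peptide assignments. Subtract the peptide mass from the neutral precursor mass and fit the remainder to 993.2809 + 379.1115k + 79.9568s Da, where k counts disaccharides beyond the hexasaccharide. Report s, less any phosphate, as a minimum. To accept it outright, overlay precursors differing by one sulfate and confirm that the lighter is minor or elutes separately. Failing that, rerun with a gentler source.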